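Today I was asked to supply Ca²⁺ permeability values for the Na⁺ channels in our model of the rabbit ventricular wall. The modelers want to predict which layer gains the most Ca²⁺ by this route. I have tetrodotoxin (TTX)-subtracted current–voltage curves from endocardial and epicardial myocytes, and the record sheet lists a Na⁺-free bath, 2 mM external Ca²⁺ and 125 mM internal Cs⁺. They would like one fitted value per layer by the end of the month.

I should get new curves with impermeant N-methyl-D-glucamine (NMDG⁺) replacing the internal Cs⁺, and fit those. Under the listed conditions, Cs⁺ exits through Na⁺ channels while Ca²⁺ enters. TTX removes both movements, so the existing curves are their sum. Fitting that sum as pure Ca²⁺ current would give permeabilities that are too low, possibly zero or negative, and the model could predict no entry in a layer that has some.

First I will make the internal solution, with 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA. It needs close to equimolar HCl to reach pH 7.3, with Tris base to rescue any overshoot. I must read the reagent labels so that no Cs⁺, K⁺ or Na⁺ slips in. Outside I will use 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, taken to pH 7.4 with HCl. Using the osmometer, I will set the internal just below the bath. Both layers get identical solutions.

Next I will hold cells at −100 mV and cover −90 to −25 mV in 5 mV steps, avoiding most L-type current. I will repeat this in at least 10 µM TTX, subtract those traces from control, and divide by capacitance.

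Before pooling, I will look at every cell for outward difference current or negative reversal. Either calls for longer dialysis and a drift check. I also need the inward current to vanish with holding at −50 mV and persist in 100 µM Ni²⁺ and 1 µM verapamil. Only then will I fit the complete curves.

I am extrapolating from sparse room-temperature mouse data, so overlaying the old and new curves will be my check in rabbit. I will tell the modelers today that their values must wait for the recordings.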